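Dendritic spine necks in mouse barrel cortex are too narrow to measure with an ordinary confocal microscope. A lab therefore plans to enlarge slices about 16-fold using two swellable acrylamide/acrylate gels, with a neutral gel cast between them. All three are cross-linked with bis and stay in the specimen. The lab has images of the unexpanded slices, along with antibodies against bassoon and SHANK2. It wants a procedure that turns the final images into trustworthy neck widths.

An imaged width is the original width multiplied by the local expansion, E = R × S. Here R is the enlargement retained when the last gel sets, and S is the swelling afterward. Reaching 16 everywhere takes about four from each term, everywhere.

Even swelling requires chains to rearrange. Yet bis has two vinyl groups, and sometimes only one reacts. The other hangs from the network, where washing cannot remove it. If the next gel is cast directly, its growing chains can incorporate that group and fasten the networks together. Such ties should reduce S or make it vary from place to place.

Forming those ties takes leftover vinyl groups, radicals and new monomer. Supplying radicals while withholding monomer therefore spends the groups before a new network can attach. This leads to the following procedure.

1. Cast the first gel with about 0.075% bis, denature the tissue and swell it roughly fourfold in water.
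2. Incubate it in pure water with 0.2% ammonium persulfate and 0.2% TEMED for 2.5 hours at 37 °C, agitating gently.
3. Wash in water for 30 minutes at 37 °C, then 30 at room temperature, to prevent premature gelation later.
4. Apply the antibodies and re-expand in water.
5. Cast the neutral gel. It protects R, which the ionic monomer solution would otherwise roughly halve.
6. Repeat steps 2 and 3 for the neutral gel's own vinyl groups, and confirm that fluorescence survives.
7. Infiltrate, polymerize and expand the last gel.

Measure R and S from landmarks, then divide neck widths by their product. On that scale, bassoon and SHANK2 should sit about 150 nm apart.

This argument does not give the size of the benefit, and direct evidence is limited. Omit the radical treatments from an adjacent slice, register both to their original images, and compare scale, distortion and neck continuity.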